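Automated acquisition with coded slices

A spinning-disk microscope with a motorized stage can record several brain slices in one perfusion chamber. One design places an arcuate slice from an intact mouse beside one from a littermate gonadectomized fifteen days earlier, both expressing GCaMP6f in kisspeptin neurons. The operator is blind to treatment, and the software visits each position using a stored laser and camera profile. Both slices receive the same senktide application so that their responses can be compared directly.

The stored profile must be validated on both kinds of tissue before coded recordings begin. Gonadectomy can make these neurons severalfold brighter at rest, although the promoter is constitutive, indicator protein seems similar and baseline events are no more common. Since the difference arises in the tissue, confocal optics offer no protection, and a profile built around intact slices can overload the camera during stimulation. The evidence is from one laboratory's widefield work, so establish the magnitude on your instrument.

Expose pilot slices from each group to the strongest planned stimulus. Retain a common profile only if bright peaks stay on scale and dim signals clear the noise. Otherwise, assign laser power by position, keeping exposure and gain identical. Apply one rule to every slice: match baseline histograms, beginning with the 90th percentile below about 30% of the detector's range.

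Save the measured power for each position, and verify unsaturated peaks and comparable bleaching. Interpret ΔF/F0 carefully, because a brighter resting state diminishes a given absolute rise. Brightness may also reveal treatment to the operator, so have someone else analyze the coded traces.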